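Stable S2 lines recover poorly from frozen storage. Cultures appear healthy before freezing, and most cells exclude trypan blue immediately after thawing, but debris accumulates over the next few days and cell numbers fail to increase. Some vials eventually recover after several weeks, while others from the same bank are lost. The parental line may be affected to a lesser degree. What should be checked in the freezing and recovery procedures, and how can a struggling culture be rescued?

The likeliest problem is delayed death from freezing injury, which leaves the survivors too sparse to grow. Trypan blue just after thawing misses cells that will die over the next day or two, and S2 cells do badly at low density. Adding selection immediately would explain why stable lines fare worse.

Check these, starting with recovery because you can change that for existing vials:

- Thaw quickly at about 30 °C, dilute into room-temperature medium, and spin at 100 to 200 g for 5 minutes to remove DMSO. Seed at 2 to 4 million viable cells per ml and keep at 25 to 28 °C without CO2.
- Leave out selection until the cells are doubling, usually one or two passages, and keep inducer out too.
- Freeze log-phase cultures above 95% viability at 10 to 20 million cells per ml. A standard mix is 45% conditioned medium, 45% fresh complete medium and 10% DMSO.
- Start cooling promptly after adding DMSO, at about 1 °C per minute, and transfer to liquid nitrogen the next day. Long storage at -80 °C or warming during rack handling could explain differences between vials.

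To rescue a culture, collect both floating and attached cells, spin gently, and resuspend in a small enough well to restore at least 2 million live cells per ml. Use drug-free medium with 10 to 20% heat-inactivated serum and about a third filtered conditioned medium from healthy parental cells. Replace half every four or five days, returning any cells removed, and don't split until numbers are clearly rising. Pooling two vials of the same line can help.

To locate the fault, divide one thaw between high and low density, with and without selection, alongside a parental vial. Count live cells on days 1, 3 and 7. If even dense, unselected cells fail, suspect the bank, and test for mycoplasma and try another serum lot. Rebank from a recovered culture after confirming expression, and test-thaw one vial before discarding the growing cells.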